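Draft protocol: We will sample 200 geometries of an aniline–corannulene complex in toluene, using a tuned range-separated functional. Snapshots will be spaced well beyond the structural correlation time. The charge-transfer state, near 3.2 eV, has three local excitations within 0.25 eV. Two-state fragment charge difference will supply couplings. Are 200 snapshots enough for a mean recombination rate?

Comments: Correlated sampling is the obvious concern, but your spacing covers it.

However, every snapshot inherits a preset count, and a wrong count distorts whatever is estimated from it. Psychologists who fit too few attracting points to people's remembered dot positions also misplace those points.

Your count is two states. Omitted neighbours probably contaminate the off-diagonal charge difference, and the large gap multiplies that error instead of protecting you. Recombination couplings can come out 30 to 100 times too large, even for fairly pure states, while separation shifts threefold at most. More snapshots would only sharpen an excessive rate. Findings vary among laboratories, so test first:

1. For several snapshots, diagonalize the charge-difference matrix over the ground and all low-lying excited states.
2. Transform the Hamiltonian, rediagonalize within the neutral and charge-transfer blocks, and read the couplings between them.
3. Add states until recombination couplings stabilize.
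4. Compare with the two-state values, and choose the sample size from the spread of converged rates.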